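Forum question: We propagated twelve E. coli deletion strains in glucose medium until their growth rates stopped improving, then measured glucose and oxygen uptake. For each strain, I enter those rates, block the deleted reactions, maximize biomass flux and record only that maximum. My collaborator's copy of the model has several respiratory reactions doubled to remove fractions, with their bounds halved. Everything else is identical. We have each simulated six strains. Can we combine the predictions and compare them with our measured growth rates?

Best answer: Yes, put them in one table and make the comparison.

Doubling an equation does matter when the objective adds up fluxes from different reactions. Examples are total-flux minimization and minimization of metabolic adjustment (MOMA), which sums absolute or squared departures from wild-type fluxes. A doubled reaction does the same chemistry with half the flux, so it counts for less in the sum, and the solver may choose other pathways. For those calculations, you would build the objective from metabolite turnovers, meaning each metabolite's total production rate.

You, however, maximize a single flux and report only its optimum. That is ordinary flux balance analysis. Every feasible state in your file has a counterpart in your collaborator's, with those respiratory fluxes halved and all other fluxes unchanged. The bounds were converted to match, and you share the same biomass equation. Both files therefore give the same maximum growth, within solver tolerance.

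No correction or rerun is needed. Plot predicted against measured growth for all twelve strains as you planned.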